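Why would a working molecule do less in company? In cell-free protein synthesis, laboratory-transcribed transfer RNAs can read their assigned codons, yet surrender some of them when natural transfer RNAs are present. The natural ones probably win because they carry chemical modifications.

My other reading concerned OCT1, a transporter that carries drugs both ways. Export of one compound can slow when a second is offered outside, possibly because the second builds up inside and blocks the exit. Both look like contests for a limited number of places.

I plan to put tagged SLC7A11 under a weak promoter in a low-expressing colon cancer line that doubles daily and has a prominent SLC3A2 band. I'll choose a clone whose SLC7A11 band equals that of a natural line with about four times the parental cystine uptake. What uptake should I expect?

I am adding a claimant without enlarging the supply, so its performance will depend on what the others leave. SLC7A11 needs SLC3A2 for delivery to the membrane, much as a transfer RNA needs a codon or a drug needs an exit site. Resident transporters are the likely rivals, and a prominent SLC3A2 band doesn't tell me how much is free. I expect less than fourfold uptake, so labelling the clone "fourfold" would misplace every later result.

A weak promoter is no protection, since added SLC7A11 tends to underperform endogenous protein even at moderate levels. Competition is only the probable reason, and there is no established correction factor. I'll make stronger expressers too, and assay them with parental and reference cells in 12-well plates, using 5 µM cystine and 0.04 µCi of [14C]cystine per well. I'll select on background-corrected counts per cell, expecting the right clone to have the darker band.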